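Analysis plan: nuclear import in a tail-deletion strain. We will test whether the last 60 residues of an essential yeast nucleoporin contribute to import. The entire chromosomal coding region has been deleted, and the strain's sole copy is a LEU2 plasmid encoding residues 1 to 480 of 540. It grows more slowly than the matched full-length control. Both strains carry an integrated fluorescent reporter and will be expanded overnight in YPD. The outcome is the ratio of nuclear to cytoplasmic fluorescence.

Cultures will be grown in YPD as proposed. Continuous marker selection would be needed if a second plasmid supplied an overlapping remainder of the gene, since recombination could restore full-length protein and mask the defect. Here, the DNA encoding the tail is absent from the cell, so recombination cannot restore it. Viability requires the single plasmid. We will image both strains in logarithmic phase, average the ratio within each independent culture, and report the difference between strains with a confidence interval, treating cultures as the replicates.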